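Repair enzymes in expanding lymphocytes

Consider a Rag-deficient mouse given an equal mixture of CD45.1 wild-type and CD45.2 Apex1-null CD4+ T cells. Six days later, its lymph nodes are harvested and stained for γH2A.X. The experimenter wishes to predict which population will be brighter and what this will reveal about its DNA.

Apex1 is a cutting enzyme, and the abasic sites it normally incises leave the DNA backbone continuous until cut. Because γH2A.X reflects signaling at breaks and stressed forks, extra lesions need not brighten it. Predict strong staining in the healthy, rapidly dividing wild-type population and weaker staining in the null population, which cycles poorly, accumulates abasic sites and dies more often. Quantify those lesions independently with an aldehyde-reactive probe, and death with cleaved caspase-3. Since published experience is mixed, test the predicted order within each host.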